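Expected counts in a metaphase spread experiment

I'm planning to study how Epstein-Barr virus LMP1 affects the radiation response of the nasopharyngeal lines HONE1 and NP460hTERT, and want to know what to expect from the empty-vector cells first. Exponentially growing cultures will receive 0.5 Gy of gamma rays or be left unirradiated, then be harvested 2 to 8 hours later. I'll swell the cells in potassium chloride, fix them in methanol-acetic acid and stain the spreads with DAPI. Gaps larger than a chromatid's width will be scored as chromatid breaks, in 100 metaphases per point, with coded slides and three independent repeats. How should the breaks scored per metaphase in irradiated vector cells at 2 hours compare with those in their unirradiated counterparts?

Cells in metaphase two hours after irradiation will mostly have been in G2 when exposed. Their chromosomes had already replicated, so unrepaired damage appears as chromatid breaks. This approach is standard in lymphocytes and fibroblasts, and it relies on damaged cells still reaching mitosis and on a reasonably low background of breaks.

The first concern is therefore the G2 checkpoint, which should operate in your vector cells and will reduce mitotic entry around this time. To erase the difference, though, it would have to exclude virtually every cell carrying a break. A dose of 0.5 Gy produces roughly 20 to 40 double-strand breaks in a G2 cell, and arrest at that dose is usually partial, with cells entering mitosis before repair is complete. You should get fewer metaphases, but those you find should still carry damage. You don't mention colcemid, and a short treatment before harvest, matched across groups, would help you collect 100.

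The second concern is that these are a carcinoma line and an immortalised epithelial line, which needn't have normal karyotypes. HONE1 in particular may have more spontaneous damage. However, extra chromosomes and stable rearrangements aren't scored as chromatid breaks, and the background would need to be very high and variable to conceal the induced ones. Comparing each line with its own unirradiated control deals with this.

You should expect clearly more chromatid breaks per metaphase in irradiated vector cells at two hours, probably by severalfold or more. As a rough estimate, I'd anticipate around one to a few breaks per metaphase, against a few tenths or fewer without irradiation, with the exact yield depending on the line. The excess should then decline towards eight hours, as the cells reaching mitosis will have had longer to repair.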